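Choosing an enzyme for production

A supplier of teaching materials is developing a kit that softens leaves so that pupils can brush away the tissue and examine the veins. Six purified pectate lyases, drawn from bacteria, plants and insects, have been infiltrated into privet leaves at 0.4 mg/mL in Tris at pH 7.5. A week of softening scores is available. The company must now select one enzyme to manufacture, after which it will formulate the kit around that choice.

All six candidates were scored at one pH, although the kit could use another. An excellent acidic or strongly alkaline enzyme may therefore be rejected merely because the screen did not suit it.

Before committing to production, measure each candidate's cleavage of polygalacturonate at 235 nm across pH 3.8 to 10. Dialyze each to its optimum, equalize protein and calcium, and repeat the infiltrations alongside the corresponding dialysates. Select the enzyme and buffer together, by softening beyond the control. Because evidence for this effect in leaves is limited, include pH 7.5 again to gauge its size.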